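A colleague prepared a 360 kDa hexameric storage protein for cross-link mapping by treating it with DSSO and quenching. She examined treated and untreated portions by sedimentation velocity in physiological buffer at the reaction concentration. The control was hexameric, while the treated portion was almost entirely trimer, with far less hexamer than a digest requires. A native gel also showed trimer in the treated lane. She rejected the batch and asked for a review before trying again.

A DSSO-treated complex can separate into subcomplexes during native electrophoresis while remaining assembled in solution. This matters when a gel supplies the only evidence of dissociation, especially if the contact between the halves is small or poor in lysines. In that situation, treated and untreated samples should be compared by size-exclusion chromatography before anything is thrown away.

Here, however, the trimers were also measured by sedimentation velocity, in free solution and at the working concentration. Electrophoresis played no part in that result. The untreated protein stayed hexameric under the same conditions, so the treatment really did disrupt the assembly. A column run is not needed to confirm this, and there is too little hexamer to make fractionation worthwhile.

Her decision stands. She should prepare a fresh reaction, starting with small portions at lower DSSO concentrations and a solvent-only control. She can check them by the same sedimentation measurement and scale up a condition that preserves the hexamer.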